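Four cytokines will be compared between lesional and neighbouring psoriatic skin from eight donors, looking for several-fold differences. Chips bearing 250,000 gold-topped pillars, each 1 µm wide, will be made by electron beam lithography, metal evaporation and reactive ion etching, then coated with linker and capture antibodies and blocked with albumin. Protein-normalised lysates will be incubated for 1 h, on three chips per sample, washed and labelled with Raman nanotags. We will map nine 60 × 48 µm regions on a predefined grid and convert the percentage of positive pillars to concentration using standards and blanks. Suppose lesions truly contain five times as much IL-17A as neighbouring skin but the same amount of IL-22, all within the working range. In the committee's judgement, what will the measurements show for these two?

The first consideration is whether enough pillars are counted. Assuming a pitch of roughly 2 µm, each region holds about 720 pillars, giving about 6,500 per chip. At illustrative positive fractions of 1% and 5%, that means roughly 65 and 325 events, with counting errors of 12% and 6%. Three chips reduce these to about 7% and 3%, which is small beside a fivefold difference.

Saturation could compress that difference because each pillar scores only once. However, raising mean occupancy from 0.02 to 0.10 raises the positive fraction from 2.0% to 9.5%, a 4.8-fold change, and calibration corrects the curvature. Antibodies greatly outnumber captured molecules at these occupancies. Diffusion covers roughly a millimetre or less in an hour, so capture may be incomplete, but standards and lysates incubated alike should yield similar captured fractions.

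Chips could also differ in pillar area or active antibody coverage. Lithography controls micrometre features well, so coating is the likelier source. A rough variation of 10–20% per chip would leave about 8–16% uncertainty in a ratio of three-chip means, before averaging across eight donors. Hiding the IL-17A difference, or creating a comparable one for IL-22, would require a several-fold bias consistently aligned with tissue type. Nothing in the procedure suggests one.

The measurements should therefore show IL-17A about fivefold higher in lesions, with individual pairs plausibly reading roughly four- to sixfold from assay scatter, and an IL-22 ratio close to one. The design should distinguish the two patterns clearly.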